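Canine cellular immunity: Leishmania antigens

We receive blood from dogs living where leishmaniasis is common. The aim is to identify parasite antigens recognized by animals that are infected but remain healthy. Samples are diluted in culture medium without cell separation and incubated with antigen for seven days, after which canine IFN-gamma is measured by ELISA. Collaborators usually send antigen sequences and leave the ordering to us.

Use whole recombinant proteins for these cultures, and reserve overlapping peptides for overnight assays or isolated mononuclear cells.

1. Add low-endotoxin protein, starting at 5 µg/mL. Short peptides probably break down in blood too early to sustain the response, making useful antigens look inactive.
2. Include a known protein antigen, because mitogen cannot reveal antigen loss.
3. Verify the choice in infected and unexposed dogs by comparing both forms of that antigen overnight and after seven days. Findings in people are sparse and conflicting, and they may not carry over to dogs.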